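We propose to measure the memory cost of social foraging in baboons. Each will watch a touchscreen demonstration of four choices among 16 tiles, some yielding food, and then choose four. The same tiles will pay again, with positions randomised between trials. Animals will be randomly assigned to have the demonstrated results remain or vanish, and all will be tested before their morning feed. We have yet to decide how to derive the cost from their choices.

Readers may ask about differences in hunger, but the common testing time and random assignment answer that. I would think harder about the step from many animals to one cost. When a response is confined to part of a sample, combining everything makes it seem weak and uniform.

Cell biologists meet this with DLC1, a protein that blocks a signal at the bottom membrane of vessel-lining cells while whole-cell measurements show no drop. Here the group is the cell, and a few animals could be the membrane. If they change tactics when the results vanish, you would credit the whole species with too much forgetting.

Some adult humans do change. With a demonstration hidden, they can reproduce every choice, even the failures, although they have practised and understand the task. Their reasons are unknown, and I can only suspect it in baboons.

Please specify an animal-by-animal classification before estimating any memory cost. Balance demonstrations from zero to four hits, and score omitted hits apart from repeated misses. Flag animals that match the full set on at least half the trials with fewer than four hits. True copiers should err most after the worst demonstrations and never after perfect ones, whereas animals that forget hits should omit some even then.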